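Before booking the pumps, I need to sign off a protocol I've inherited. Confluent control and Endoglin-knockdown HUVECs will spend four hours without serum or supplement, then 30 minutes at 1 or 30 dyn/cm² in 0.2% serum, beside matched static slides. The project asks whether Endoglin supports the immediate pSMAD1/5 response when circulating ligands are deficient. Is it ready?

I notice that it removes most of the ligand before testing a protein that helps catch it. Lean conditions can exaggerate such a helper's everyday role. Probably for that reason, Endoglin knockdown reduces early induction in 0.2% serum but not detectably in 20%, where it instead raises pSMAD1/5 a day later. For a claim about normal vessels, I'd need rich medium and both time points.

The error arises only when scarcity stands in for plenty, though, and this project is about deficiency. Roughly 1–30 pg/mL BMP9, against a half-maximal response near 50, is the range we want.

I'll book the pumps and run it as written, comparing knockdown with control at each shear and reporting an acute, ligand-limited response.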